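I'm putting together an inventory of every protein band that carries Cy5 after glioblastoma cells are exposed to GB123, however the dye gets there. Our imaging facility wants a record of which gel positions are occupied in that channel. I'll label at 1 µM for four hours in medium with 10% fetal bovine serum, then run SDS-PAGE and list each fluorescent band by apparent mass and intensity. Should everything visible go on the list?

Yes, list them all. Under your conditions, expect a strong band near 66 kDa, which looks to be serum albumin and is also labeled by the analog lacking a reactive warhead. It causes trouble when someone reads fluorescence as enzyme activity, and in that kind of experiment it must be left out.

Your inventory asks only where Cy5 ends up, by any route, so that band is as valid an entry as the cathepsins below it. Scan without saturating the detector, estimate masses from the ladder, and record every fluorescent band with its intensity.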